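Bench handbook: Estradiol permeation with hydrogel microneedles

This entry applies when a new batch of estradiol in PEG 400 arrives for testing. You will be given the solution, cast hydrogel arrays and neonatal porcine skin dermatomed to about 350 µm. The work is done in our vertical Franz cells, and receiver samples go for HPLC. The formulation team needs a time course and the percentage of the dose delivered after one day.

1. Choose receiver co-solvent from measured solubility, so that sink conditions hold.
2. Secure the skin below a 0.5 mm steel spacer ring, because the array needs clearance as it swells.
3. Insert the array inside the ring with 30 seconds of pressure, using dental wax to support the skin.
4. **Place a rigid open grid across the ring, add the donor and clamp the stack to the receiver.** This restrains the array while exposing its backing. Never substitute a mesh weight, which can let needles work free before tissue water swells them. They stay unswollen in PEG 400 and deliver nothing.
5. Dispense about 1 mL over the grid and seal. Dosing last ensures that the array is already held.
6. Sample by 15 minutes, since the lag can be negligible. Include needle-free cells to measure background permeation.
7. Finally, confirm swollen, embedded needles and a full methylene blue pattern, so that a dislodged array is not mistaken for a poor batch.

The spacer size is only lightly tested. Recheck it whenever the backing or hydrogel changes.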